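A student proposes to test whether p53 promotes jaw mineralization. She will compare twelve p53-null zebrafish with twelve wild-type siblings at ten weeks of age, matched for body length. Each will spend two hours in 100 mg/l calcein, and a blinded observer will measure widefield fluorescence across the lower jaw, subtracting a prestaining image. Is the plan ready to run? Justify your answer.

Model answer: The design lets a single stain define a tissue without establishing what else it marks at this site. Specificity extends only as far as anyone has looked, and unnoticed sources are attributed to the intended one. Thus a mouse gene-deletion line that seems confined to brown fat in tests of likely organs also acts in a small brain structure.

The unnoticed source here is the breeding tubercles, present in jaw skin from about four weeks. Loss of p53 is known to reduce them, so mutants could look poorly mineralized despite having normal bone.

The plan therefore needs changing. Calcein stains the tubercles' dead keratinized caps, and a prestaining image cannot subtract dye acquired afterwards. Nor is the contribution constant, since shedding abolishes it within a day and it returns after 7–14 days. She should collect confocal stacks, distinguish superficial hollow cones from bone in orthogonal views, and mask the epidermis in each fish. She should then compare the same landmark-defined region of dentary in both genotypes.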